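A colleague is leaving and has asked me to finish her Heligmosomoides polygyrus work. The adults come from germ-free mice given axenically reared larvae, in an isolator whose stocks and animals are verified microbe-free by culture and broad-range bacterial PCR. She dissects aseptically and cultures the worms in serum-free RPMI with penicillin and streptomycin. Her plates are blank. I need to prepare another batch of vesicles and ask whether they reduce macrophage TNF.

Does her protocol need stronger antibiotics? With worms from ordinary animals, I would worry about mycoplasma coming along from the gut. It can survive standard drugs, go unseen on plates and in endotoxin assays, and end up in the vesicle fraction. I would then wash and culture with ciprofloxacin and test each harvest specifically.

Here both hosts and larvae are free of microbes, and that has been verified by a method that does not depend on growth. The intestine has no mycoplasma to pass on. Another drug would only make my batch harder to compare with hers, so I will follow her routine.

1. I will recover the adults in the cabinet with sterile instruments, remove host tissue and wash them repeatedly in warm sterile medium.
2. I will count them into flasks of her usual RPMI at 37 °C and set up a worm-free flask alongside.
3. Each day I will collect and replace the medium, plate a sample to catch handling contamination and inspect the worms. Collection ends before they deteriorate.
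4. I will spin out eggs and debris, filter and concentrate the medium, and separate vesicles by size exclusion. The worm-free medium gets identical processing.
5. I will confirm that different days give similar activity before pooling them, and report the yield as particles, since some objects will not be vesicles.
6. I will measure endotoxin, which can still come from reagents. Exposure equals the stock concentration multiplied by the fraction of well volume added, so 10 µL in a final 200 µL gives one twentieth of the stock level.
7. I will treat macrophages from our routinely screened stock with lipopolysaccharide, with and without vesicles. Controls will be untreated cells, vesicles alone, vesicle-depleted fractions and the processed blank.

If TNF falls specifically with vesicles and the cells stay viable, I will report suppression.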